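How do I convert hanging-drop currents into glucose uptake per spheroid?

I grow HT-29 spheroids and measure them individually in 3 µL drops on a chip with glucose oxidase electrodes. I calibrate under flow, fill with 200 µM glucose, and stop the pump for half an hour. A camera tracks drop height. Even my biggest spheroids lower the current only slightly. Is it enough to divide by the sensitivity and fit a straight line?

That could badly underestimate uptake, because most of the glucose can vanish with little change in current. Your electrode detects the enzyme's product, hydrogen peroxide. Once pumping stops, that product can pile up and offset the signal you expected to lose.

Find out whether it does on your chip, as some show little interference. Put a hydrogel-coated electrode lacking enzyme in every drop, leave several drops empty, and run at 3 µL and 200 µM for the full planned time. Bracket runs with calibrations, because peroxide degrades the oxidase. Direct conversion is reasonable if enzyme-free current is minor beside the glucose signal and empty drops give the expected concentration once evaporation is counted.

If peroxide contributes substantially, treat it as a second species:

1. Extend recordings until the slow tail is evident, which usually takes hours.
2. Fill with peroxide alone, stop pumping, and fit its decay constant, kP.
3. Convert heights to volumes and fit V(t) = V0 − Et. Subtract background from the current, then calculate y = I·V/V0.
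4. Describe glucose amount by dg/dt = −kg and peroxide amount by dp/dt = kE·g − kP·p, with y proportional to p.
5. Fit y = a·exp(−kP·t) + c·exp(−kt). The exponent that does not match your measured kP belongs to glucose.
6. Remove the sensor's own consumption: kS = k − kE. A thin coating that captures half its peroxide has kE ≈ S/(F·V0), where S is sensitivity and F is Faraday's constant.
7. Calculate C(t) = C0·exp(−kt)·V0/V(t), with C0 = 200 µM. Each spheroid takes up kS·C(t)·V(t).

Expect similar kP in similar drops, and less peroxide where there is tissue. Connect few drops in series, since both species migrate. Complex fitted exponents suggest transport delays, so their real parts are only rough rates.

The model presumes mixed drops, linear response, first-order uptake, and no cellular peroxide removal. It has not been independently validated, so measure glucose in recovered drops as well.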